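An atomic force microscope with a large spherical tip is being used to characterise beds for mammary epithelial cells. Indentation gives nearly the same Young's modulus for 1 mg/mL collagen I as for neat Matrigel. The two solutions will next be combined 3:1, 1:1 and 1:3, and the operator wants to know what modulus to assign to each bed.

Those ratios are by volume, so each solution dilutes the other. The 1:1 bed contains only 0.5 mg/mL collagen and half-strength Matrigel.

The tip senses a connected network, whose modulus grows as a power of concentration. At Matrigel fraction f, collagen retains 1−f of its concentration and Matrigel retains f. Adding their contributions gives

E(f) = Ec(1−f)^a + Em·f^b,

where Ec and Em are the pure moduli. Averaging would require exponents of one, but collagen's is about two to three. With both provisionally two, each network supplies a quarter at 1:1, leaving half the original stiffness. Lost fibril connections can subtract more. Young's modulus scales with shear modulus, so the same reasoning covers G′.

Expect stiffness to hold near 25% Matrigel, although the formula predicts a drop, and to fall below both pure gels at 50–75%. That pattern rests on limited evidence, so assign only measured values. Fit a and b from log-log dilution curves, then indent three gels per blend with one Matrigel lot and identical settings. Readings above the calculated curve suggest reinforcement, and readings below it suggest interference.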